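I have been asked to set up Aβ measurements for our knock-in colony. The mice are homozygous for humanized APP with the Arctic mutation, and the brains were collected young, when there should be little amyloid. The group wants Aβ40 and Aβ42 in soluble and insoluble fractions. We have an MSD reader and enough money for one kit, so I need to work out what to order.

With so little peptide, sensitivity matters most. My first instinct is the 6E10 panel, because Arctic changes a residue inside the 4G8 epitope. But a changed residue need not abolish binding, and the detection limit also depends on background, epitope access and which peptide forms are present. The 4G8 V-PLEX panel is reportedly the more sensitive one in young homozygous Arctic brain, so I will order that.

This rests on one laboratory's word, and the margin is unknown. If I can borrow 6E10 wells, I will dilute the same pooled extracts through both panels and keep whichever stays quantifiable furthest, with acceptable linearity and spike recovery for each peptide. Standards alone would not tell me how tissue behaves.

I will start with undiluted soluble extract and the 5 M guanidine fraction at 1:20, reading the latter against standards in 250 mM guanidine.

The mutation could still make my concentrations read low. I will therefore also report Aβ42/Aβ40, where any shared detection factor cancels, and calibrate with Arctic peptides before claiming absolute amounts.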